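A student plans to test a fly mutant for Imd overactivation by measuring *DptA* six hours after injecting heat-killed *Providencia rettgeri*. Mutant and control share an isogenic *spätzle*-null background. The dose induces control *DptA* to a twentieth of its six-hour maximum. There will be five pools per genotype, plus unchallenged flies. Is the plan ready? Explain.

**Model answer.** Differences in bacterial growth cannot confound the result, because the inoculum is dead.

Seeking excess in an induced response can fail if the reporter has no capacity left or another pathway sustains it. Thus, six hours after strong live infection, Diptericins can miss regulator loss that *Attacin D* detects, probably through saturation. With certain stimuli, Toll input also conceals Relish-only repressors. Laboratories report mixed results, so those settings call for checking.

Neither requirement is met here. *DptA* has room to rise twentyfold, and without Spätzle the challenge cannot activate Toll by its usual route. Diptericins remain useful this far below full induction.

The plan is ready. The student should measure *DptA* as proposed and report 2^(−ΔΔCt) relative to the challenged control, alongside the unchallenged values.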